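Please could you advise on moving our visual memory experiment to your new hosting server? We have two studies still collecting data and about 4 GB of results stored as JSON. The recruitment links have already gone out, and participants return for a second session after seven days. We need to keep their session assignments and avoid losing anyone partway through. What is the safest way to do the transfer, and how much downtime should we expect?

The safest option is to let both studies finish on the old server and start only new studies on the new one. If you can, keep the old one running until the last participant's return window has closed, which means no downtime at all.

If you must move sooner, I'd book a one hour window at your quietest time and expect roughly 15 to 30 minutes offline after a rehearsal. Copying 4 GB usually takes minutes, although many small files take longer, and nearly all of it can be done in advance.

- Take a full backup, including the code, configuration and whatever holds participant IDs, assignments, first session dates and counterbalancing counters. These often live in a database separate from the JSON results.
- Copy everything across with rsync while the studies are live, matching the software versions and time zone. Run a dummy participant through session one on the old server and, with a backdated record, session two on the new one.
- Keep the existing links working. If you control the domain, lower its DNS TTL to 300 seconds a couple of days ahead and have HTTPS ready. Otherwise, arrange redirects that preserve the full path and query string, which usually carries the participant ID.
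- On the day, block new session starts and let anyone mid-task finish, since many experiments save only at the end. Allow one session's length for this on top of the downtime.
- Stop writes, run a final sync and database export, and compare checksums and participant counts. Then switch, forwarding all old traffic so that only one server accepts data.
- Move the reminder email jobs and disable the old ones to avoid duplicates.

Keep forwarding until everyone has finished, and retain the old copy in case you need to roll back, copying any new results back first. If the address changes, check whether assignments rely on cookies or browser storage, because those won't follow participants to another domain. In that case, finish the enrolled participants on the old server.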